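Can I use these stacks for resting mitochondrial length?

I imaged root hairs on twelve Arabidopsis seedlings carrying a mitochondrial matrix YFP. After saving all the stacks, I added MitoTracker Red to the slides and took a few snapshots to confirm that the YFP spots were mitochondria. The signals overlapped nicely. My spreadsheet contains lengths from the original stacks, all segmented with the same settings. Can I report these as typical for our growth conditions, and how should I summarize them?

Reduce the spreadsheet to one median length per seedling, then average the twelve medians and report that value. Mitochondria from one plant are not independent replicates, so your uncertainty should reflect variation among plants. For a 95% interval, divide the standard deviation of the medians by √12, multiply by 2.20, and take that distance on either side of the mean.

MitoTracker Red becomes a concern when it is present in the tissue being measured. It can then give longer profiles than a genetic marker alone, and any real elongation would show up in YFP too. You saved your stacks before adding it, so it cannot have influenced those lengths. The later snapshots served only to identify the spots, which is a reasonable job for the dye. You have no need for a mock-staining experiment or an adjustment.

In your methods, give the order of imaging and staining, along with the reporter line, cell type and light conditions. As with any reporter, a differently targeted marker is worthwhile if a major conclusion rests on the exact shape. Your planned summary is sound.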